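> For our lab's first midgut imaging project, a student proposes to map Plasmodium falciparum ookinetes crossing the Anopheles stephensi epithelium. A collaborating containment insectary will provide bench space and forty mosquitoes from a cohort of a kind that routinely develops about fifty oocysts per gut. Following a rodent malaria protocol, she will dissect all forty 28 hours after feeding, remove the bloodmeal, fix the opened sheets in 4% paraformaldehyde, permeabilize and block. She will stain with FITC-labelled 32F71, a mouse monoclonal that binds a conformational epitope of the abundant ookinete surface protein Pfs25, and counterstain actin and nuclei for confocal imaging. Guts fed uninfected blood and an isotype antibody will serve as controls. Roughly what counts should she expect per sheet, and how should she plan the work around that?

Fifty oocysts per gut suggests tens of ookinetes per sheet, but that figure accumulates every successful crossing, whereas a sheet records one moment after several losses.

The parasites develop inside the bloodmeal and leave it asynchronously. From general knowledge, P. falciparum invades later than the usual rodent parasite, roughly 24 to 36 hours after feeding, so 28 hours is reasonable. However, those yet to invade are discarded with the blood, and loosely attached ones may wash away. Crossing is brief, so few will be caught within cells. Those already across should remain under the basal lamina and still carry Pfs25, which could bring the number physically present into the tens.

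The retained parasites then meet paraformaldehyde. Pfs25 is held in shape by disulfides, which this fixative leaves intact, but it also modifies lysines and crosslinks neighbouring proteins. A monoclonal depends on a single surface patch, and a conformational one may be lost on every copy at once, however abundant the protein. Success with a rodent parasite antibody says nothing about 32F71. This is a risk, not an established property of the antibody.

Poor access is less worrying in opened, permeabilized sheets. Autofluorescence could obscure weak FITC staining, but false positives are covered by the controls. Both controls are negative, however, and would look perfect if the antibody bound nothing. Fixing all forty together could therefore leave blank sheets with no explanation and no tissue to stain differently.

The planning expectation should be zero to a handful of visible ookinetes per sheet, with a real chance of none anywhere. Confidence in that range is only moderate, and tens remain possible if the epitope survives.

She should dissect about five mosquitoes at 22 to 24 hours and keep their bloodmeals as a source of ookinetes, staining half unfixed and half after the intended fixation and permeabilization. If both are bright, the remainder can proceed at 28 hours. If only unfixed parasites stain, she should label the opened sheets before fixing, within containment, accepting that intracellular parasites may be undercounted.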